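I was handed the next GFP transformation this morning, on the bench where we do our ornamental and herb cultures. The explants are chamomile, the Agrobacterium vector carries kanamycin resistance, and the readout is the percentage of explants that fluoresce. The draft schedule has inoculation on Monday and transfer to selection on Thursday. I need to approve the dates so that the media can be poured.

Is three days enough? It would worry me with Impatiens walleriana bud clusters, which give little by then and need six or seven days, on nearly dry filter paper to hold back the bacteria. But these explants are chamomile, which does best at about three days. The impatiens requirement is no reason to extend this co-culture, and extra days would give the bacteria more opportunity to overgrow. I am approving the schedule as written. I will inoculate on Monday, transfer on Thursday and score fluorescence as usual.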